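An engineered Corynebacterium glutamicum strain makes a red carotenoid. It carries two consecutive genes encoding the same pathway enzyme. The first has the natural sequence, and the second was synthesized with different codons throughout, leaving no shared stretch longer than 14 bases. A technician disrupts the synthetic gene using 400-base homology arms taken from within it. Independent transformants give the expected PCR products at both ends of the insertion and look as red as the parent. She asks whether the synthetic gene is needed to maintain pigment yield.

The decisive detail is the recoding. These genes specify the same protein, but homologous recombination depends on matching DNA, and the arms have only one extended match.

To see why that settles the matter, let a and b be the rates at which insertions are recovered in the first and second genes. The second gene's share is q = b/(a + b), and the probability of missing it in n independent clones is (1 − q)^n.

With identical DNA repeats, both events are possible, yet a can greatly exceed b. Then q is tiny, and even a large collection may contain no knockout of the second gene. Unchanged color would say nothing about that gene until the insertions had been mapped and any missing copy tested another way.

Here, scattered matches of at most 14 bases cannot effectively compete with two perfect 400-base arms. Thus a is essentially zero, and q is essentially one among targeted recombinants. The routine boundary PCRs confirm that the cassette went where intended. The technician has the mutant she meant to make and can use a straightforward comparison.

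1. Grow the parent and about three independent, purified mutants in the same medium, with replicate cultures on separate days.
2. Harvest at the same growth stage and measure biomass, so that differences in cell number are not mistaken for differences in synthesis.
3. Extract the pigment identically from each sample and read absorbance within the instrument's linear range, since colony color can hide a moderate loss.
4. Divide absorbance by biomass, then calculate R as the mutant value divided by the parental value, with a confidence interval.
5. Compare that interval with the largest acceptable loss, chosen beforehand. For a tolerance of 10%, its lower end should exceed 0.90.

If it does, the synthetic gene is dispensable for yield under these conditions while the natural gene is present.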